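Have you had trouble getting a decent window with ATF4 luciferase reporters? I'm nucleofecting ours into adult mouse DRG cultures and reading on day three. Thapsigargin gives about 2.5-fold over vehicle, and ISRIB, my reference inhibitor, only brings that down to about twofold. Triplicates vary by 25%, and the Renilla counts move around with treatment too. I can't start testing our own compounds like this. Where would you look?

I'd look first at the thapsigargin dose and your reference inhibitor. ISRIB loses effect when eIF2α phosphorylation is high, and strong stress also suppresses translation of both luciferases, which could explain your small window and moving Renilla. In embryonic cortical neurons, ISRIB can also leave ATF4 high while partly restoring general translation. That varies between cultures and may not hold in DRG, so check against a PERK inhibitor. Try 10, 30, 100 and 300 nM thapsigargin for four to six hours, alone or with 200 nM ISRIB or 2 µM GSK2606414 added 30 minutes earlier. Choose the dose and inhibitor with the largest reversible signal.

Next is normalization. Plot raw firefly and Renilla separately from your existing runs. If firefly barely rises while Renilla falls, much of your induction comes from the denominator. Shorter treatment should help, and with even plating, firefly alone plus a separate viability check may be cleaner.

The scatter probably reflects few transfected neurons per well. Pool the nucleofections before plating, remix often because DRG neurons settle quickly, and use six wells per condition. If counts are near background, lyse in less volume or move to NanoLuc. Compare day two as well, since dividing glia may contribute more by day three.

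The quickest way to separate biology from reporter trouble is to stain sister wells for ATF4 and βIII-tubulin. If an inhibitor blocks neuronal ATF4 but not luciferase, the reporter is at fault, and imaging can become your assay. If neither responds to ISRIB, try a fresh stock and check puromycin incorporation. If neuronal translation recovers while ATF4 persists, screen on translation too, or you could miss compounds that act like ISRIB. Before testing compounds, I'd want at least 70% reversal with your chosen reference and CVs below 15%.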